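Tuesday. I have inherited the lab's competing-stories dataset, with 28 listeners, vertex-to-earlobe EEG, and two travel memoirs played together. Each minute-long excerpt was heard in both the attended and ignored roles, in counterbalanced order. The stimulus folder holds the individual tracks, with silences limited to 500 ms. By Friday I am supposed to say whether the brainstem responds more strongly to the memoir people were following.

Ordinarily I would deconvolve the whole recording and call anything before 15 ms subcortical, but latency cannot guarantee that. Those remaining silences evoke cortical offset and onset responses that vary with attention. Deconvolution smears them across zero lag, leaving the two wave V peaks on different baselines. I cannot trust a high-pass filter to fix it.

So, after filtering causally, epoching and correcting drift, I will mark every silence over 490 ms in either track and replace the EEG there with zeros. That includes moments when the other reader keeps talking. No samples get deleted, and both deconvolutions use the same masked data. I should log how much is zeroed, as it can reduce amplitudes.

Fortunately, the excerpts served in both roles. Otherwise, story differences could imitate attention too.

Evidence about the shift is thin, so I will inspect my own long negative lags before and after masking. When they match, I can compare the 4–9 ms maxima, with a Bayes factor and a check that attention enhanced the cortical negativity near 100 ms.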